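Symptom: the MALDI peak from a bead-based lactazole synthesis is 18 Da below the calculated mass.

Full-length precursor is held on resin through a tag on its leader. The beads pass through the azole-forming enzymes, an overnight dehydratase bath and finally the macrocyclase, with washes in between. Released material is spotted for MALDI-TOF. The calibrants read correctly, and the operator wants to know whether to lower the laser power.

Suspect Dha4-lactazole before blaming water loss in the instrument. Separate baths keep the macrocyclase away during dehydration, so all five free serines can react, even with native azoles installed.

Elute some peptide before and after the dehydratase bath. A loss near 90 Da, instead of 72 Da, confirms overdehydration, and MS/MS can locate it. Merging the last two baths should give +18 Da instead, probably because cyclization then comes too early. For native product, supply all enzymes together from the beginning. Resin may alter rates, so include a solution control.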